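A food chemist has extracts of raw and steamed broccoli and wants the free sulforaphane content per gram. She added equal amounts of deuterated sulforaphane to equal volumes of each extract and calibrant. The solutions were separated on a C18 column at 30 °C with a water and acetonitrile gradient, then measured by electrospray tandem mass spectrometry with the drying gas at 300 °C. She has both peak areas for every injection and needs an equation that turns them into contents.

Each peak area arises from the molecules that are injected, travel through the column and produce detected ions. For sulforaphane, write A = k × v × s × C, where k is the detector response, v is injection volume, s is the fraction surviving separation and C is concentration. For the labeled standard, A′ = k′ × v × s′ × C′.

Survival needs attention in gas chromatography. There, sulforaphane spends minutes in a heated column and can decompose to 3-butenyl isothiocyanate, which emerges as a broad hump ahead of the parent. That is the reason for holding a GC oven at 150 °C through elution and searching the whole trace for the product.

Here the separation takes place in liquid at 30 °C, so that cause of loss is absent and s and s′ can be taken as 1. The hot drying gas acts only briefly, after separation, and its effect is already included in k and k′. Ordinary internal standard calibration therefore applies, with the gradient unchanged.

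1. Divide the two areas. Injection volume cancels, leaving R = A/A′ = (k/k′) × C/C′. The two forms elute almost together, so ion suppression largely cancels too.

2. Since C′ is constant, R is linear in C. Fit R = a + bC to the calibrants, using weighting if the scatter grows with concentration.

3. Check that blanks are clean and that independently prepared controls return their known concentrations.

4. Solve for each extract with C = (R − a)/b, expressing all concentrations as they were before the labeled standard was added. If a result exceeds the calibrated range, dilute the original extract and prepare it again.

5. Calculate content as C × V × D/m, where V is extract volume, D is the dilution factor and m is broccoli mass.

Because the label was added after extraction, she should check extraction recovery with spiked broccoli, as usual. She can then compare the raw and steamed contents directly.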